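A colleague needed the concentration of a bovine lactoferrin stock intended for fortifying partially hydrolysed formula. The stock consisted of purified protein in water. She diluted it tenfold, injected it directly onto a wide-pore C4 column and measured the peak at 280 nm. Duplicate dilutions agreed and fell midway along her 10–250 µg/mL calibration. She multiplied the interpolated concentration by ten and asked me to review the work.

Her calculation is appropriate. External calibration becomes misleading when lactoferrin must first be released from food and captured on heparin, because standards injected directly escape the losses in those steps. Her sample was purified protein in water and went straight onto the HPLC. There was no food residue to retain it and no affinity cartridge for it to pass through.

I would make the ordinary checks of a clean blank, sensible integration and an r² of at least 0.995, then approve the interpolated concentration multiplied by ten. She has no reason to change the diluent or repeat the preparation.

Assaying the finished formula would be a separate job. Plain pH 8 phosphate often extracts dairy foods well, but laboratories have mixed results with hydrolysed formula, so she would need to check spike recovery herself. Only a low recovery would justify trying pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, a remedy with limited evidence behind it. Today's stock result can be reported as calculated.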